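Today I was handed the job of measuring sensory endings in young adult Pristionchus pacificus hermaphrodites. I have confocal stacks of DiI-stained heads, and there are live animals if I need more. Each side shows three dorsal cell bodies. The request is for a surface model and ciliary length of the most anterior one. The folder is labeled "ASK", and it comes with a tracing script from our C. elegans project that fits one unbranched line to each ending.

If I simply run the script, I will probably deliver half of an ADF ending under the name ASK. The folder label assumes the C. elegans order of ASK, ADL, ASI. In this species ASI stays dark and the putative ADF takes up DiI, making the likely order ADF, ASK, ADL. All three borrowed names would be wrong.

I first need a landmark that does not depend on which cells take up dye. I will follow the axons and find the one that avoids the amphid commissure, reaches the nerve ring from the side and forks dorsally and ventrally. That is ADL. I expect it to have one cilium here, although it has two in C. elegans, and I will trust the axon over the count.

Next I will stain fresh animals with DiO, which should fill only ADL and the more ventral ASJ. That marks the back of my row, and counting forward gives ASK and then ADF.

I will also ask for reporters characterized in this species, since orthologous promoters can label different neurons. Ppa-odr-7 should mark my anterior cell plus the more ventral AWC. Ppa-odr-3 should mark the middle cell plus the putative AWA.

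Only then will I segment. I am looking for a large, irregular periciliary compartment about 14 µm behind the nose tip, with two cilia running forward into the channel. I will calibrate that distance on a few pilot stacks and allow two branches in the script. A tightly bundled pair could look single. Nor does a pair prove ADF, because the putative AWA also has two, though it does not fill. Sheath entry order and channel position will not settle doubts, as they can differ between left and right.

My report will say "putative ADF", since that name rests largely on ending shape and establishes nothing about function. If dauers are added later, I will map them afresh.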